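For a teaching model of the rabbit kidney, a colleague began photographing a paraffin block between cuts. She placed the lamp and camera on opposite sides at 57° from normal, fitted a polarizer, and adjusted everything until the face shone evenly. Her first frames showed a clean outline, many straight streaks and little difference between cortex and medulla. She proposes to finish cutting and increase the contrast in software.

She should retune before continuing, since stretching contrast also strengthens streaks. Her exact Brewster alignment isolates the surface but emphasizes knife marks. Retaining the polarizer and camera position, she should shift the lamp up a few degrees, directed down at the block, and compare offsets on one face. She should keep the clearest anatomy obtainable before underlying tissue appears, accepting some streaking. Regions need identifying anatomically, as their brightness may invert. This approach has only qualitative support from brain, so a matching stained kidney section should confirm her choice.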